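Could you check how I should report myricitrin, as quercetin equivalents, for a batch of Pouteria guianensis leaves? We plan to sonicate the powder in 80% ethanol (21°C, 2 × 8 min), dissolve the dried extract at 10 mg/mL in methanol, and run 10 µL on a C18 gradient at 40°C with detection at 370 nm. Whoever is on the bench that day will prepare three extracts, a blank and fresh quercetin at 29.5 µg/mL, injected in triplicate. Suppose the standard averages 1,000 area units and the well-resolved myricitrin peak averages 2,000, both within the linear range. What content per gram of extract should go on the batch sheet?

The direct calculation gives 5.9 mg per gram. The myricitrin peak has twice the area of the standard at the same injection volume, so the solution contains 2 × 29.5 = 59 µg/mL as quercetin equivalents. Each millilitre holds 10 mg of dried extract, and 59 µg divided by 10 mg is 5.9 µg/mg, or 5.9 mg/g.

Could a change of analyst or instrument drift shift that figure? To do so appreciably, it would have to affect the samples differently from the standard. Here the quercetin is made fresh and run on the same day and instrument, so day-to-day changes in detector response largely cancel in the area ratio. Drift within a short sequence is normally small. Extraction time, temperature and solvent are fixed, and you weigh the dried extract before dissolving it, so losing a little material during transfer hardly alters its content per gram. Ordinary weighing and pipetting differences should amount to roughly a few percent, and your three extracts will show the scatter in that day's preparation. Nothing here calls for a correction.

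The calculation therefore holds. Enter **myricitrin, 5.9 mg quercetin equivalents per g of dried extract** (0.59% w/w), on the batch sheet. Add the standard deviation of the three independent extracts, with n = 3, and note that it was measured by HPLC at 370 nm against external quercetin.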